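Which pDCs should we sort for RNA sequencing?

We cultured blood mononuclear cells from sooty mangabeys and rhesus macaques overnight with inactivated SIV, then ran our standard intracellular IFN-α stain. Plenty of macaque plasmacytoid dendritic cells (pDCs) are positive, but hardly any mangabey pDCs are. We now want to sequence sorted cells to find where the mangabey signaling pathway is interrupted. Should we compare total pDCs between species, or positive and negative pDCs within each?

The usual approach is to define nonresponders from the overnight stain, but if brefeldin A went in around hour 8, that group includes cells that responded and had already secreted their IFN-α. Both species induce it strongly by 2 hours. Mangabey expression then fades while macaque expression persists, so you could be searching an intact pathway for a defect.

Establish the phenotype before either sort:

1. Process both species' blood immediately, since a few hours' wait may sharply weaken mangabey responses.
2. Add brefeldin A at 10 µg/mL 2 hours after the virus, and stain at 18 hours.
3. Run 4- and 8-hour blocks from the same draw. Direct evidence on timing is thin, and this shows how much of your gap it explains.
4. In unblocked wells, measure IFN-α mRNA at 2, 4, 8 and 18 hours, dividing reference-normalized stimulated values by unstimulated values.

If the early block restores staining, sequence total pDCs from unblocked cultures at early and late times, and ask why mangabeys switch off sooner.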